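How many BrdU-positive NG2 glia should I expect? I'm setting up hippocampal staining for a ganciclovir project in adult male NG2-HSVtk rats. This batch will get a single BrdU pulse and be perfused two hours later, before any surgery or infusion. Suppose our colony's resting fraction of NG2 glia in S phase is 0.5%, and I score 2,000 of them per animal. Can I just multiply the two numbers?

Yes. Expect about 2,000 × 0.005 = 10 labeled cells per rat, with noticeable counting scatter around such a small number.

The resting rate misleads when people use it to predict killing during ganciclovir treatment. In adult males of this line, continuous intraventricular delivery of 10 mg/ml at 1 μl/h clears over 99% of hippocampal NG2 glia in two days and substantially damages neurons, despite how seldom the glia normally divide. Results on that differ between labs, so when you reach that stage, check your depletion against vehicle-infused transgenic littermates by counting NG2+/Olig2+ cells.

Your present batch, though, is collected before any cannula or drug goes in. The tissue is undisturbed, which is exactly what a resting rate describes, and a brief pulse labels the cells making DNA at that time.

Stain for BrdU, NG2 and Olig2, using Olig2 to exclude pericytes. Divide the triple-positive count by the total NG2+/Olig2+ count to get your labeling index. Go ahead and plan your scoring around roughly ten labeled cells per animal.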